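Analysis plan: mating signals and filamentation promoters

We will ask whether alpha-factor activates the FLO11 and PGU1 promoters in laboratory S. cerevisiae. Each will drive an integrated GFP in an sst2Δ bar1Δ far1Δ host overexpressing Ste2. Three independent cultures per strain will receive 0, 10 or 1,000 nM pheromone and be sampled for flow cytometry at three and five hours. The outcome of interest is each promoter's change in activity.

In this host, alpha-factor increases GFP per cell even from constitutive promoters, by as much as fourfold at five hours. The increase is dose-dependent, requires Ste12, and probably reflects altered cell size and shape. Uncorrected ratios could therefore suggest activation of either filamentation promoter or mask its repression.

A matched TDH3 promoter fusion and a reporter-free strain will accompany every dose and time. We will subtract the reporter-free signal for each condition and examine TDH3 first. If it shows no increase, raw fold changes will be final.

Otherwise, we will compute N = fluorescence/SSC-A for individual cells and divide median treated N by median untreated N. This may remove the general increase. We will adopt it if the TDH3 ratio comes out near one. If not, we will try dividing each test promoter's raw fold change by that of TDH3, which presumably receives a similar boost.

Tables will list both raw and corrected values. We will classify a modest FLO11 or PGU1 change as regulation only when reporter mRNA changes in the same direction.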